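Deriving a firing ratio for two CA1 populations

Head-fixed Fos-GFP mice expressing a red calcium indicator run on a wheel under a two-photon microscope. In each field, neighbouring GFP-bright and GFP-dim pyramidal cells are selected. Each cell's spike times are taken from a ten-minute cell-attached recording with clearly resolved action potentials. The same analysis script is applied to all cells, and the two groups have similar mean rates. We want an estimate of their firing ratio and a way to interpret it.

Begin with what a recording measures. A cell firing at mean rate r for a time T produces about rT spikes. If each spike adds an amount a to the measurement, the total is M = arT. Comparing measurements per second between groups gives:

Measured ratio = (a_high / a_low) × (r_high / r_low).

Write g for a_high / a_low. The true firing ratio is then the measured ratio divided by g.

When M is integrated calcium fluorescence, g needs attention. Limited slice evidence indicates that Fos-induced CA1 pyramidal cells give smaller transients per spike than non-induced cells, with similar kinetics and intrinsic electrophysiology. In that case g is probably below one, shared inference settings would undercount Fos-high spikes, and equal inferred rates would suggest more firing or a different pattern. One would measure g by imaging known numbers of triggered spikes.

Here, the spike times come from cell-attached recordings. Every resolved action potential adds exactly one to the count, whatever fluorescence accompanies it. Thus a = 1 in both groups, g = 1, and the ordinary calculation is correct.

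1. Count the spikes N in each recording and calculate r = N/T, with T = 600 seconds.
2. Within each mouse, average r separately over bright cells and dim cells.
3. Divide the bright mean by the dim mean to obtain that mouse's ratio R, and take its natural logarithm so that doubling and halving are treated symmetrically.
4. Across the n mice, calculate the mean m and standard deviation s of these logarithms.
5. Report exp(m) as the firing ratio. Its 95% confidence limits are exp(m ± t × s/√n), where t is the two-sided critical value for n − 1 degrees of freedom.

A ratio near one can be taken at face value. The sampled populations fired at similar mean rates on the wheel, within the precision shown by the interval, and no fluorescence calibration is needed.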